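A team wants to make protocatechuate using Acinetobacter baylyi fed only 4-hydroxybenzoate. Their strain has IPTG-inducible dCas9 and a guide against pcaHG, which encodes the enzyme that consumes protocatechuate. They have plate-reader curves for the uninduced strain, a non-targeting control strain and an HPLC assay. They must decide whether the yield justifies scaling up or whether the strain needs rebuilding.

**Question 1. What must be settled before a yield can support that decision?**

The team must settle when to induce, because the target enzyme also feeds the cells. Adding IPTG at inoculation seems thorough, but it can give more biomass and less product than adding it in early exponential phase. A useful strain could therefore be rejected. One unproven explanation is that poorly repressed cells leave lag first and dominate.

**Question 2. How should they run the cultures?**

They should wash an uninduced exponential preculture, dilute it to OD600 0.1 in assay medium and dispense 180 µL per well. Reading every 15 minutes, they wait until ln(OD) starts climbing linearly. They then add 20 µL of tenfold inducer, such as 2.5 mM IPTG, giving uninduced wells water. At that moment, blank-corrected OD must be below one eighth of the expected plateau, leaving over three doublings to deplete existing enzyme. Very stable enzymes can need more than six. Recording continues to at least 24 hours in total, with little response expected for the first doubling or two.

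They also need an induced non-targeting control and wells induced at inoculation, since the benefit of waiting is not established across targets.

**Question 3. How do they reach a verdict?**

They should fit ln(blank-corrected OD) against time in short sliding windows. The lowest post-induction slope is compared with the pre-induction slope and with the control at similar density, which separates knockdown from substrate exhaustion. Rescue by a carbon source that bypasses the block, such as succinate, argues against general toxicity.

Next, they repeat both timings in flasks and calculate moles of product per mole of substrate consumed. The better yield is the one to hold against their scale-up target. If neither timing slows growth, stronger dCas9 expression is the first change to try.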